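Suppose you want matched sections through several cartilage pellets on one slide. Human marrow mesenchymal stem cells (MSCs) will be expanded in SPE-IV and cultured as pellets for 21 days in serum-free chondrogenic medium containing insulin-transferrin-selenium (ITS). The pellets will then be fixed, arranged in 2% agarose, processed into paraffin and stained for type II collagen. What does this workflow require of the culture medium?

A stained section records what happened to cells while they were alive, so the medium has to suit the format in which they grew. The choice follows in three steps.

First, format matters for SPE-IV-expanded human marrow MSCs. Serum-free ITS chondrogenic medium differentiates them as pellets but cannot sustain them when they are dispersed in agarose, even though chondrocytes seem to tolerate those conditions. Living MSC gels therefore need 5% SPE-IV from embedding onward, which gives good day-10 viability while allowing differentiation.

Second, that requirement concerns survival during culture in the gel. In this workflow, fixation comes before any contact with agarose. The gel merely holds fixed specimens in position for the microtome.

Third, the whole induction period is consequently a pellet culture, and the chondrogenic medium alone is sufficient to differentiate marrow MSC pellets.

Grow the pellets for 21 days in the usual medium, fix them, orient them in agarose, and section and stain as planned.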